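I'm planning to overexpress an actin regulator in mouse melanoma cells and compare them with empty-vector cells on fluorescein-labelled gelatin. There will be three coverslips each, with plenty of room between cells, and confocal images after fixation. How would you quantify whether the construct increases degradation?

Dark spots accumulate wherever gelatin is digested, but fixation records only the cells' final positions. In one mouse melanoma line, spots away from cells can change much more than those underneath, which under-cell or pooled scoring obscures. Divide underlying spots by degrading cells, and separately divide outside spots by the field area minus cell area. Add a coverslip without cells. Outside spots may be footprints or come from vesicle-borne protease, so film cells on the same gelatin and test conditioned medium for protease before suggesting secretion. If outside spots exceed your blank, present both measures.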